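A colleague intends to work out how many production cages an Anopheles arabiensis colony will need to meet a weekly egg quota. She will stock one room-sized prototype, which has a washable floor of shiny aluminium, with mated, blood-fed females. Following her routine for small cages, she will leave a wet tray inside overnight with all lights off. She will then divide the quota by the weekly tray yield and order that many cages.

The calculation is sound, but the tray yield needs checking before money is spent on it. Laboratory Anopheles gambiae, a close relative, often deposit eggs on the reflective aluminium floor of a large cage when offered an unlit dish overnight. It is plausible that An. arabiensis will do the same. In that case she would underestimate what the prototype produces, and might buy extra cages to replace eggs that are being washed away.

The most useful addition is a look at the floor. She should clean it, run her ordinary dark collection for two nights or so, and examine it closely each morning before anyone walks on it or mops. A few stray eggs would call for no change.

If the loss is appreciable, she should shine a dim light on the tray throughout the dark period. As a starting guess, she can use the weakest beam that shows the tray clearly. Collecting from a lit dish is practical with An. gambiae, but its advantage over darkness is not well enough established to put a figure in a budget.

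She should therefore measure the advantage in the prototype by switching between lit and unlit collections on successive nights. The tray must stay on the same spot, so that position does not confuse the comparison, and the floor must be cleaned each evening. Each morning she should count both sets of eggs and calculate recovery as tray eggs / (tray eggs + floor eggs). Tray totals alone would mix up better recovery with a night of heavier laying.

I recommend holding the order until this is done. If floor losses are appreciable and lighting improves recovery, she should size the facility from the lit yield and specify a lamp for every cage on all collection nights.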